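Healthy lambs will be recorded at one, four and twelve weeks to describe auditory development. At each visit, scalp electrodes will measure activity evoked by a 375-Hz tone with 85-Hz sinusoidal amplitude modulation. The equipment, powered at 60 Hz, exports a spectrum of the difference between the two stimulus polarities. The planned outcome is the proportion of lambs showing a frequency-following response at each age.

A lamb will count as responding if it passes at the carrier or at either sideband, 290 or 460 Hz (375 ± 85). All three avoid mains harmonics. Normal phase locking may be detectable only at a sideband, so carrier-only scoring could make a responding lamb appear slow to develop.

At every visit, each target's power divided by the mean of 20 uncontaminated neighboring bins will be tested against F(2, 40) at 0.05/3. "Not detected" requires three failures. Because their frequency in lambs is uncertain, sideband-only responses will also be listed separately.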